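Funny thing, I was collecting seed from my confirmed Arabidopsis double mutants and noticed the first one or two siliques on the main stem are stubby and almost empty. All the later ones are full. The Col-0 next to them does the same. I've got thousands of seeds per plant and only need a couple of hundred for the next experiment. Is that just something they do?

Yes, that's normal. The first flowers on an Arabidopsis main stem often self-pollinate poorly, commonly because the stamens are too short or shed too little pollen. With Col-0 doing the same and all the later siliques full, there's no reason to suspect your mutations, and you have far more seed than you need.

Just collect from the full siliques once they're brown, dry the seed for a week or two at room temperature, and store it somewhere cool and dry. Save some of the neighbouring Col-0 too, so that your next experiment has control seed of the same age and growing conditions. If you ever count seeds per silique or make crosses, skip the first few flowers on each plant.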